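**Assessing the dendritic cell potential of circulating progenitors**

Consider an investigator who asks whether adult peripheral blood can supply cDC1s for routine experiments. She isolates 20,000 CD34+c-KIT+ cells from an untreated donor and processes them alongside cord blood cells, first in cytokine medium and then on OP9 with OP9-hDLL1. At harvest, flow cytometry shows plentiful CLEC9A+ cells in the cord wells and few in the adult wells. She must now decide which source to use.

A quick verdict that adult blood lacks cDC1 potential would confuse the cells' capacity with their culture requirements. Non-mobilized progenitors may need feeders from the outset, and OP9 can be inadequate. The remedy is to omit pre-expansion and culture them for 14–21 days, in FLT3L-based medium, on irradiated human bone marrow mesenchymal stromal cells and OP9-hDLL1 at 3:1. Expansion is approximately 100-fold, live recovery is about ten times that on OP9/OP9-hDLL1, and the cDC1-like proportion rises. Because findings are inconsistent across laboratories, confirm the advantage locally with matched wells from one donor.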